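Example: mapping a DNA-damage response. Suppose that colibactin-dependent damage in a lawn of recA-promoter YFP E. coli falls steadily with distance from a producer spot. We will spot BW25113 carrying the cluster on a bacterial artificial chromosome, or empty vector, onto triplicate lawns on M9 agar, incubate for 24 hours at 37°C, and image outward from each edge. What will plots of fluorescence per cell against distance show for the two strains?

Consider a reporter cell just outside the producer spot. As both populations grow, it receives a continuing supply of colibactin, which cross-links its DNA. Replication stalls, RecA stimulates LexA cleavage, and the recA promoter fires within tens of minutes. A cell farther out receives less, because this unstable molecule decays as it diffuses. No extraction or transfer interrupts the exposure.

One concern is whether the cell still reports that damage at 24 hours, when it may have stopped growing and its SOS response may have subsided. However, YFP is ordinarily stable, and a cell that stops dividing also stops diluting it. The image therefore records accumulated induction. Erasing the gradient would require substantial protein loss, which is unlikely over this period.

A second concern is that the closest cells could be too starved or damaged to make YFP. Yet lawn and spot grow together for hours before nutrients run short, and cells arrested by SOS generally keep synthesising protein. The empty-vector spot also imposes similar competition. Filamentation could enlarge the signal per cell near the edge, but that would steepen the trend, and mean intensity over cell area corrects for it.

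The producer plot should therefore be highest at or very near the spot edge and decline with distance to the basal reporter level, probably over a short range of roughly hundreds of micrometres. The empty-vector plot should stay low and approximately flat, with occasional bright cells from spontaneous SOS induction. The two curves should converge far from the spots.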